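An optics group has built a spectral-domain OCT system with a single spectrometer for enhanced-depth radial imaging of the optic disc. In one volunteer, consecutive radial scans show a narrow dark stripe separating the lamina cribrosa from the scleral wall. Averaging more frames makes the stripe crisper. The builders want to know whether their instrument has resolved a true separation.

An OCT fringe arises only from the sample field component that shares the reference polarization. For returning field E and unit reference polarization r, intensity is therefore proportional to |r*·E|². Birefringent sclera can make E nearly orthogonal to r, leaving intact tissue dark. This loss is systematic, so it survives averaging and recurs across scans and en face.

Now resolve E into orthogonal complex signals E1 and E2, recorded with equal reference powers. Adding them before squaring reproduces conventional detection:

|E1 + E2|² = |E1|² + |E2|² + 2|E1||E2|cos δ.

Here δ is their phase difference, which birefringence shifts. With equal amplitudes and δ = π, the signal cancels completely. Squaring before adding removes the cross term and leaves |E1|² + |E2|², the total power regardless of polarization.

The test follows directly. Rescan densely on a polarization-diversity system, locate the stripe in |E1 + E2|², and examine that slice in |E1|² + |E2|². A stripe that disappears was artifactual, whereas one that remains supports separation if shadowing is excluded. With only one channel, report a suspected defect and state that birefringence artifact cannot be ruled out.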